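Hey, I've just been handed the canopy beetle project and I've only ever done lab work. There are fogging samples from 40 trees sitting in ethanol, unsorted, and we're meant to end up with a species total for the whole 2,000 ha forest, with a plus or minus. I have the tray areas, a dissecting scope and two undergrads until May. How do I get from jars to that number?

Sort the beetles into morphospecies, build a table of counts per tree, and estimate the missed species from how many turn up in only one or two trees. Expect a defensible minimum for the foggable canopy fauna, since 40 trees can't pin down 2,000 ha.

- Find out how the trees were chosen, because the estimate only represents the kinds sampled. Top up the ethanol, add pencil labels inside the jars, and never mix trees.
- Time three typical jars first. If the work won't fit, process the same fraction of trays from every tree, leaving a month for checking and analysis.
- Have the students extract beetles into 80% ethanol (95% for DNA), and recheck a tenth of their residues.
- Sort adults to family, then numbered morphospecies, keeping a mounted, photographed voucher of each. Make the final calls yourself, and book a beetle taxonomist now, as false splits inflate the estimate.
- Record tree, tray, morphospecies and count, keeping every singleton.
- Run Chao2 in the R package iNEXT with trees as sampling units. Report observed richness, coverage and the estimate with its asymmetric 95% interval.

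Tray areas give densities, but don't multiply species by area. If a whole-forest projection is required, scale up individuals using canopy area and apply Fisher's logseries, checking its fit and labelling it as model dependent. Avoid Fisher's species-count variance (about α ln 2), which ignores how little you sampled. Report the total ± 1.96√V, where V ≈ U + (U/α − X + x)² × α/(s/α − x). Here α is the fitted diversity parameter, s is species observed, U is the total minus s, and x and X are individuals/(individuals + α) for the sample and forest respectively. This ignores clumping, so bootstrap by tree as a check.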